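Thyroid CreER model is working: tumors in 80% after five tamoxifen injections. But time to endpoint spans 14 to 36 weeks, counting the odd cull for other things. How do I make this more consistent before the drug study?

I'd enroll each mouse when its tumor reaches a set size, because much of that spread probably reflects the wait for additional mutations, which induction changes won't remove. Start neck ultrasound around eight weeks after tamoxifen, repeat every two weeks, and go weekly once a lesion appears. Randomize on a rolling basis after two scans confirm growth, at a volume that leaves time to treat before airway compromise. This also excludes the 20% without tumors.

First, though, replot your data with unrelated culls censored, since they may be exaggerating the range. Then split by sex, age at induction, breeding pair and tamoxifen batch. Family clustering suggests mixed background or differing allele dosage, so verify genotypes and balance littermates across arms. Batch effects suggest uneven induction, so use fresh, fully dissolved tamoxifen by weight, typically 75 mg/kg daily for five days, at six to eight weeks old.

Check what triggered each endpoint too. A small tumor pressing on the trachea can end things earlier than a large one growing outward, so change in volume is usually a cleaner primary readout than survival.

If ultrasound isn't available, use MRI, or start treatment at a fixed time with larger groups powered on your censored data. Either way, induce about 40% more mice than you need to cover the tumor-free animals and other losses.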